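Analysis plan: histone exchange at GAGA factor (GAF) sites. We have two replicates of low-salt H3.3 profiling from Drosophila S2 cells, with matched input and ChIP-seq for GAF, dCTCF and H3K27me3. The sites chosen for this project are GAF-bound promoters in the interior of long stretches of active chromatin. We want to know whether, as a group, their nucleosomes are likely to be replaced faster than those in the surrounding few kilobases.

We will average input-normalized H3.3 around the GAF summits and read a rise above the flanks as a sign of faster replacement. That reading can fail at H3K27me3 boundaries, notably those bound by dCTCF, where H3.3 peaks although metabolic labeling indicates locally slower turnover. Our sites are GAF promoters well inside active chromatin, and at GAF sites the two signals rise together. The usual proxy therefore serves, and no labeling experiment is needed. We will report the likely direction for the group, without assigning rates to single promoters.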